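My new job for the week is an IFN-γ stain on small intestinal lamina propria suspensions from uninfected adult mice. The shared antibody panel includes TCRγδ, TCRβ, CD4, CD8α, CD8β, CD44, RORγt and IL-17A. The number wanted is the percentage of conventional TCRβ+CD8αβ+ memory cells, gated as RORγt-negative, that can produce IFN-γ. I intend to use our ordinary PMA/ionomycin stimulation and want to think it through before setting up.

When does that stimulation mislead in gut preparations? It does so for RORγt+ γδ T cells from mouse small intestine, which make negligible IFN-γ with PMA/ionomycin alone but produce it if IL-23 comes first. A negative in that gate would be poor evidence of inability.

My number, though, comes from conventional CD8 αβ memory cells. They readily make IFN-γ in response to PMA/ionomycin, with no cytokine priming. The γδ cells share the tube, but they enter neither my numerator nor my denominator, so the ordinary assay answers the question.

I will culture the suspensions in complete RPMI with PMA, ionomycin and monensin at our usual concentrations for four hours at 37°C. Then I will stain for viability and surface markers, fix, permeabilize and add the intracellular antibodies. For each mouse, I will gate live single TCRβ+CD8αβ+ cells that are CD44-high and RORγt-negative, and report the percentage positive for IFN-γ.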